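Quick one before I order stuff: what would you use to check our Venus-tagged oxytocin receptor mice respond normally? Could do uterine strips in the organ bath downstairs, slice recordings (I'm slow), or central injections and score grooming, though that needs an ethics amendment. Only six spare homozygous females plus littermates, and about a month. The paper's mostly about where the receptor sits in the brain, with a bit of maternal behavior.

I'd do the uterine strips. They give you full concentration-response curves from the receptor at its native locus, with several strips per mouse, and should fit comfortably into a month. Slices would be slow, and the amendment alone could use up your time.

Match hormonal state, because it strongly affects uterine oxytocin sensitivity. Take animals in estrus by vaginal smear, or use estradiol priming if your protocol already covers it. Mount two to four longitudinal strips per mouse in carbogenated Krebs at 37 °C under about 0.5 g tension, and equilibrate for an hour. Record a response to 60 mM KCl, wash, then add oxytocin cumulatively from 10 pM to 1 µM in half-log steps, about five minutes each. Keep one strip as a vehicle time control. If spontaneous contractions swamp the response, low-calcium de Jalon solution at about 30 °C will quiet them.

Measure baseline-subtracted area under the trace, normalize to KCl, and compare EC50 and maximum with wild-type littermates, counting each mouse as one replicate. Report the potency ratio with its confidence interval, since six mice can miss a modest shift. You only need to order oxytocin and an antagonist such as L-368,899, and I'd practice on surplus wild types first.

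Collect the brains from the same animals. Since the paper is about location, showing that the tag leaves distribution intact matters at least as much as contraction. Fresh-frozen sections let you compare genotypes by receptor autoradiography, or by RNAscope for transcripts if you lack radioligand access. Add pup survival, milk spots and any retrieval data from homozygous dams you already have. Slice recordings only become worthwhile if you want to claim normal signaling in particular neurons.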